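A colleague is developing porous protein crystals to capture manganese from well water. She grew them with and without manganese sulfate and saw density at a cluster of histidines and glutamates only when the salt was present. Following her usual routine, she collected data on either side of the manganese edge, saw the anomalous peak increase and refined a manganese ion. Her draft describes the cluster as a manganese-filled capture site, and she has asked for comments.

The data show that some manganese is present, but the site could hold as much zinc or more. Zinc from labware, reagents or the protein generally binds these ligands more tightly, even where filling depends on another salt. A site split equally between the two still roughly triples its signal across the manganese edge.

She should take emission spectra near 12 keV from both preparations and scan every candidate's edge, including zinc regardless. One crystal should then supply low-dose datasets at 6.50 and 6.60 keV for manganese, at 9.60 and 9.70 keV for zinc, and around any other candidate's edge.

Using anomalous maps with identical phases and resolution, she should divide each site peak by the mean ordered sulfur peak. She should multiply these ratios by 0.8 for the manganese pair and 0.4 for the zinc pair. Each pair's increase, divided by 3.4, approximates that metal's occupancy.

Jumps at both edges would mean a mixed site that captures less manganese than claimed. Until adequate data exclude competitors, her assignment should remain provisional.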